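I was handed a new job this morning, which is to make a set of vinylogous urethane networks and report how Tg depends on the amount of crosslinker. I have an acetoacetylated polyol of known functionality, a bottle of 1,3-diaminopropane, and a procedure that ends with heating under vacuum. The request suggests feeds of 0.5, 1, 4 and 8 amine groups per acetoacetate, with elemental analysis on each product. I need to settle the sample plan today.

Those feeds would suit a curve that climbs and then flattens. Should I expect one? It requires the pendant amines at high feed to become crosslinks during stripping. With a three-atom spacer, though, a pendant amine can reach its own enamine carbon and make a ring of 3 + 3 = 6. If that aminal persists under hot vacuum, as it seems to, each ring wastes an acetoacetate. I should expect a maximum near stoichiometry, and jumping from 1 to 4 could miss it.

I will add 1.2, 1.5, 2 and 2.5, then repeat the series with a long ether diamine, which ought to flatten out.

Elemental analysis cannot tell me what is connected. I could find roughly one nitrogen per site in a poorly linked film, so I will measure swelling too.

The evidence for cyclization is indirect, which makes spectra before and after stripping worthwhile. If 1739 cm⁻¹ returns along with 1238 cm⁻¹, but without the ketone at 1714 cm⁻¹, I will report aminal as the probable cause of any decline.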